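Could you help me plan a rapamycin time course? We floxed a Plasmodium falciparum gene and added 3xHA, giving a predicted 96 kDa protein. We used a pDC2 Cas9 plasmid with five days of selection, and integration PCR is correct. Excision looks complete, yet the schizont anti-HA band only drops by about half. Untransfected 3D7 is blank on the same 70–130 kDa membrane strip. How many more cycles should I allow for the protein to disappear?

Identify the remaining band first, because your protein may already be gone. Many pDC2 plasmids encode 3xHA-Cas9, which can outlast brief selection and give bands near 168 and 95 kDa, the latter presumably a fragment. Your parent has neither. An equally bright fragment under your target would make complete loss look like 50% depletion.

1. Check the plasmid map for HA on Cas9.
2. If it is there, load stage-matched parent, DMSO-treated and rapamycin-treated samples, plus a line expressing that Cas9 and no other HA-tagged protein.
3. Run a long gel and image the uncut membrane. The Cas9 control counts only if it shows the 168 kDa band.
4. Quantify only a band that is absent from both controls and disappears after PCR-confirmed excision. Exclude bands that the Cas9 control shares and rapamycin leaves unchanged.

Evidence on the fragment is thin, so test your line with anti-Cas9 and plasmid PCR, remembering that the antibody may miss fragments. If the bands overlap, use a target-specific antibody or a verified Cas9-free clone.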